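Can simply waiting change what a living sample does? Freshly cut slices of mature brain organoids grip coated glass and sprout, but slices kept floating for several days may never attach, possibly because their cut faces heal. The glass is the same for both. A holding step can be a treatment in itself, with effects that surface only later.

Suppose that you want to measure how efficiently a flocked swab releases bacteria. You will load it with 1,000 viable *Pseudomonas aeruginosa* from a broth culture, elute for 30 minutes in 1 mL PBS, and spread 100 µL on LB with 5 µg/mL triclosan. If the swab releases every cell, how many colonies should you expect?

Arithmetic gives 100, but it assumes that a pause before selection leaves the cells unchanged. Elution is your floating period, and the selective agar your glass. Any cells that lose their ability to grow there will be scored as trapped in the swab.

Half an hour in PBS does this to *P. aeruginosa* on LB-triclosan, without killing it and for reasons unknown. Roughly 20 to 75 colonies is a guide, but recovery varies with strain and apparently with density, so measure it before quoting a figure. Unlike the slices, your cells needn't skip the wait. Elute in PBS and plate on Vogel–Bonner minimal agar without triclosan, or keep your plates and use cool LB broth for every step. Run a swab-free suspension alongside, which should give about 100 colonies.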